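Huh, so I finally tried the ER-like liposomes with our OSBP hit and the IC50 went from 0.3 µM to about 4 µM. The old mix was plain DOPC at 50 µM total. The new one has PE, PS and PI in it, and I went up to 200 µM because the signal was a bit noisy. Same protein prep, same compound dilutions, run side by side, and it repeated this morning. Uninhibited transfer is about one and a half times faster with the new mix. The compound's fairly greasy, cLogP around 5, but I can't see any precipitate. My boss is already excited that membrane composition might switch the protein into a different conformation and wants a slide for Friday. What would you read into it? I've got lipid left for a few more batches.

I'd read it mainly as the extra lipid soaking up your compound. At cLogP 5, much of it is probably in the bilayer, so quadrupling the lipid could raise the apparent IC50 about fourfold with no precipitate at all. That takes you to roughly 1.2 µM, leaving only about threefold to explain.

The remainder could be stronger partitioning into the new mix, especially if the compound has a basic amine that would favour anionic PS and PI. Next, those lipids may improve OSBP's membrane recruitment or access to competing sterol, which would fit the faster transfer. Faster reactions can also inflate an IC50 if you use an endpoint or fit into the bend, so refit your existing traces using initial rates. None of this requires a new conformation.

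I'd spend the lipid on one batch of each composition and run both at 50 and 200 µM side by side, adding 100 µM if you can. Dilute from the same stocks, keep protein, sterol mole fraction, donor to acceptor ratio and order of addition fixed, and normalise each curve to its own vehicle and protein-free controls. Use extra replicates to handle the noise at 50 µM. If you can only manage one new condition, make it DOPC at 200 µM.

If the IC50s agree at matched lipid, concentration explains it. If a gap remains, composition matters, and I'd next measure free compound by equilibrium dialysis or by pelleting sucrose-loaded vesicles and running LC-MS on the supernatant. Include a lipid-free recovery control, because this compound may stick to plastic. A difference that survives correction for free concentration would justify dropping PS and PI from your last batch, though a conformational claim would still need something direct, such as HDX-MS.

For Friday, plot IC50 against total lipid for both mixes under the title "Apparent potency depends on lipid conditions". I'd tell your boss beforehand that amount and composition changed together.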